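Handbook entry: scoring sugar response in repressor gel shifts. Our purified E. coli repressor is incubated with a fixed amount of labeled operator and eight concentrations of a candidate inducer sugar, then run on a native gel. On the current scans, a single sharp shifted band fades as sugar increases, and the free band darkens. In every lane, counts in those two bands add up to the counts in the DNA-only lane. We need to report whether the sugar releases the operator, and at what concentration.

1. Plot free probe against sugar concentration, as usual. This misleads when a ligand frees DNA by preventing protein-DNA precipitation, which shows as well signal or missing counts. Here, two bands hold all the input, so there is no insoluble pool to draw on.
2. Calculate fraction bound as shifted/(shifted + free). This is safe because the denominator includes all the probe.
3. Fit the decline and report its midpoint as the half-maximal sugar concentration under these conditions. Call the effect release, because lost complex accounts for the gain in free operator.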